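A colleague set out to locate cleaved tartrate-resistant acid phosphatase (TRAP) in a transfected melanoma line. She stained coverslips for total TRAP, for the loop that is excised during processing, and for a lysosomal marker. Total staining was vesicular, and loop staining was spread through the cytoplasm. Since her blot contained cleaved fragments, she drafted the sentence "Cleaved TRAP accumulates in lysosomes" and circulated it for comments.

The sentence depends on the loop being visible wherever it is present, which she has not tested. This loop can adopt open and closed conformations, and the same staining mismatch can occur in cells with no detectable cleaved TRAP. Masking is an inferred explanation with narrow evidence behind it, so she should check her own system.

The essential addition is a line with precursor but no cleaved fragments on a reducing blot, perhaps her mock transfectants. Adding a cathepsin K inhibitor is no substitute, since cleavage can persist.

She should stain and image both lines identically in at least three independent cultures. For each antibody, she should compare the cytoplasmic coefficient of variation in summed stacks (100 × standard deviation / mean) and the three-dimensional Pearson correlation with the lysosomal marker. Knockout cells would check specificity.

If the antibodies still disagree in the control, the draft should say that the lysosomes hold cleaved TRAP, masked precursor, or both. Disagreement confined to cleaving cells would support her sentence, pending a blot of isolated lysosomes.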